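When a quencher is supplied as a salt, adding more also adds salt, and a larger excess is not necessarily faster. This matters when lysine hydrochloride is used to stop glutaraldehyde cross-linking of proteins. In protein-free solution with 15 mM glutaraldehyde and 15 mM phosphate at pH 7.0 and 25 °C, the yellow-brown product forms fastest near 50 mM lysine hydrochloride, and more slowly at 200 mM than at 20 mM. The salt that comes with the lysine slows this color formation. Doses of 100–200 mM reach nearly the same color after a day, so neither a large excess nor a strong final color shows that a quench is prompt.

1. Under similar conditions, use 50 mM lysine hydrochloride, from a stock adjusted to pH 7.0. This beats higher doses for speed of color formation. Thirty minutes at 25 °C is workable for fibrinogen hydrogels, but the quench is partial, leaving roughly a quarter of the glutaraldehyde as judged by color in solution. Count the quench as part of your cross-linking time, remembering that cross-linking is faster at 25 °C than in the cold, and try washing afterward.

2. Under other conditions, a workable way to choose the dose is to compare 20–200 mM in clear, protein-free solution with your own buffer and glutaraldehyde level. Include a salt-matched control, such as 50 mM lysine hydrochloride plus 150 mM NaCl, which has the same chloride as the 200 mM dose.

3. In that series, judge speed separately from final conversion. Follow baseline-corrected absorbance at 437 nm through the first hour, and divide by the 24-hour absorbance shared by the high doses, which is assumed to mean full conversion. Choose the dose that gets furthest within the time your material tolerates.

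4. If residual aldehyde is critical, check it directly, because a high dose might delay only the color while capturing aldehyde just as fast. Quench with 50 and 200 mM side by side at matched pH, and measure free glutaraldehyde at your usual stopping time with a lysine-tolerant assay that does not rely on this color. More remaining at 200 mM means the excess hurts.

Whether the same ranking holds inside gels, in saline buffers, with other amine hydrochlorides, or at other pH values, temperatures or glutaraldehyde levels isn't established. A dose of 100–200 mM is fine for reaching the final color when you can wait a day and continued cross-linking does no harm. When timing matters under conditions like these, default to 50 mM, expect an incomplete quench, and do not raise the dose on the assumption that more is faster.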